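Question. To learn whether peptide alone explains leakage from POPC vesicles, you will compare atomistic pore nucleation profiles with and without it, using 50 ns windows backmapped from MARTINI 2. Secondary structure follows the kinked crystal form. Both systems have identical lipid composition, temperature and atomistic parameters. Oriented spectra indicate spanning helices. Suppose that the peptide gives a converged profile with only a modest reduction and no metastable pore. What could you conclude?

Model answer. A mismatched control is the obvious concern, but the conditions are identical. More troubling is that a yes-or-no classification rests on stability within one preparation. Such stability omits whatever would change with a different start. In lifespan research, similarly, a drug confidently classed as slowing aging can lose that label in another cohort, probably because husbandry shifts a delicately balanced fit.

Here the lone cohort is the set of hinged peptides. They can enter the coarse-grained pore as U shapes, remain so after backmapping, and leave the free energy tens of kJ/mol too high. Concluding that leakage needs some additional factor would be premature.

Since the spectra indicate spanning helices, I would rebuild with every residue helical, despite the crystal kink, in three replicas. Laboratories disagree about this effect, so I would check for it by counting U shapes before and after backmapping in both preparations. I would report the hinged profile separately, and treat even a newly metastable pore as a prediction that needs experimental support.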